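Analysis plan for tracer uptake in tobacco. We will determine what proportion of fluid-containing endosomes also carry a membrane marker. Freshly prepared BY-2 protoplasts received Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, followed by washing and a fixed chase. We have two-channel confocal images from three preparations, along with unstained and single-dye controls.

Endosomes acquire whichever dyes are present at the plasma membrane when they form. In intact plant cells, the wall may delay one tracer, creating apparent sorting and calling for joint loading on ice before warming. These are fresh protoplasts, so there is no wall to cause that delay, and the warm pulse is appropriate.

We will set thresholds and check bleed-through using the controls, then divide double-labelled puncta by all Alexa-positive puncta in each protoplast. We will summarise by preparation and interpret the overlap as usual, within detection limits.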